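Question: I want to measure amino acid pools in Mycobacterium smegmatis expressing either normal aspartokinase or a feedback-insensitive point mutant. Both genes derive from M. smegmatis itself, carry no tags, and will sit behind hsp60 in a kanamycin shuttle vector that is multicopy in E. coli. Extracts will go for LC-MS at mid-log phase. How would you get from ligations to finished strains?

Best answer: Codon usage is the customary worry with expression constructs, but your genes are going back into their own species.

I would think more about where else they might be expressed. You have an enzyme with its brake removed, and a promoter that runs in both of the vector's hosts. Any cell used merely to assemble such a plasmid must also live with its activity. If that activity exhausts a shared metabolite or piles up a product, the cells with correct plasmids are the ones that disappear.

For you, the cell at risk would be E. coli, with the mutant drawing on its aspartate. You could spend weeks repeating a sound ligation, or recover an inactivated copy and decide that feedback makes no difference to the pools.

This is only a suspicion for aspartokinase. It comes from limited evidence that feedback-resistant mycobacterial trpE under hsp60 can give no correct DH5α clones while the wild type clones successfully, probably through toxicity. Rich medium is no guarantee against it.

So prepare electrocompetent M. smegmatis first, and clone directionally. Try a little of each ligation in DH5α, where recovering only the wild type would support the suspicion. Desalt most of the mutant ligation into water and electroporate it straight into M. smegmatis, starting at 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette. Plate everything on 25 µg/mL kanamycin. After three to five days, screen by junction PCR and sequence the promoter and whole insert from amplicons.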